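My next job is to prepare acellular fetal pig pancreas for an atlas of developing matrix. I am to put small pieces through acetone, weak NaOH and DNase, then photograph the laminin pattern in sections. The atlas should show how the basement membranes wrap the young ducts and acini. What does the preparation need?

These pictures come from whatever survives extraction, so they record any damage too. Embryonic and newborn mouse pancreas collapses under these reagents unless first crosslinked with EDC, which preserves its membranes and still permits cell removal. For pig, that is only my best first try.

I'll shake pieces in 5 mM EDC in 0.1 M MES, pH 4.7, for 5 minutes at room temperature, rinse with water, and extract them beside buffer-only pieces. After staining for laminin, nuclei and E-cadherin, I'll use the preparation that is cell-free and matches native structure.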